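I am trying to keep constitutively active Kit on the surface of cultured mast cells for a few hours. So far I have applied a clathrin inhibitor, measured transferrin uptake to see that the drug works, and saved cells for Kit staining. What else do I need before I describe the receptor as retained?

Calling it retained now could mean describing receptor that has been destroyed. With clathrin blocked, active Kit apparently escapes through a filipin-sensitive pathway and is degraded within roughly three hours, which transferrin uptake cannot reveal.

Repeat the incubation with 50 µM Pitstop 2 plus 1 µg/mL filipin, added simultaneously. Claim retention only if Kit stains at the membrane and its mature 160 kDa band, corrected for loading, stays at control levels. This has not worked uniformly across labs, so run vehicle and single-drug controls alongside.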